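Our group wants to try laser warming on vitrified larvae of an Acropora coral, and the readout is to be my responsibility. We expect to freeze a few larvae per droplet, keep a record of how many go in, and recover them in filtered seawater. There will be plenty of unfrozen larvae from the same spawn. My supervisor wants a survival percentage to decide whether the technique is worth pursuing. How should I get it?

I know that Lobactis scutaria larvae vitrified on steel mesh come back swimming normally at around a third to a half of their proper volume. They likely break into pieces, each of which could be scored as a survivor. Whether the size loss carries over to Acropora or laser warming isn't established, so I should check in our own material. Appearance won't tell me, and neither will a count below the number frozen.

A day after warming, I'll count bodies with normal shape and directional movement, skipping spinners, motionless bodies and ragged pieces. I'll image them and unfrozen larvae of the same batch and age with a stage micrometer, keeping the well shallow and the meniscus flat. An ellipse fitted to each outline gives an approximate volume, V = (4/3)πb²c, taking b as half the major axis and c as half the minor. Then I'll compare histograms and medians.

If the volumes match, my supervisor gets an ordinary survival percentage. Otherwise I'll hand over swimmers recovered per larva loaded, unadjusted, together with their volume relative to controls.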